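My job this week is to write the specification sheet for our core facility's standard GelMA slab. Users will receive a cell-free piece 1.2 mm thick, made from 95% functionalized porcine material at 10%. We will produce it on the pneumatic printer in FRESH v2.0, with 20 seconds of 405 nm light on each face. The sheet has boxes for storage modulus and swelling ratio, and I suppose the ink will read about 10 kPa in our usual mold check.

The mold check describes something our users will never receive. Printed this way, the gel is roughly 15 times softer and swells about twice as much, so 10 kPa in the mold means hundreds of pascals in their dishes. Solid infill does not prevent that.

I therefore need finished slabs, freed from the bath, from about three separate batches, since prints are more variable. I will log the pressure and cast a companion from every batch with the same thickness, exposure and rinses. For G′, I can use 8 mm punches, sandpapered parallel plates, 37 °C, 1% strain and 0.1 rad/s. I will also cure a few prints longer, and revise our recipe if that removes much of the difference.

For the swelling box, I will divide wet mass by freeze-dried mass after a day in culture medium at 37 °C. I should name the medium, because phosphate-buffered saline swells prints more than stem cell medium does.

Both boxes will hold values from prints, and the cast figure will stay in our ink records.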